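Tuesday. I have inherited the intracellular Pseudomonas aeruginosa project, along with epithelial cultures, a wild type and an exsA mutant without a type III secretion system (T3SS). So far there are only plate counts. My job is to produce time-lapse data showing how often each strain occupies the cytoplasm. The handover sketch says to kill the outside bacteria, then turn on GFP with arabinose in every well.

Matching labels feel fair, but only wild type has spread to lose. Inducing pBAD-GFP can weaken its secretion and spread, while the mutant sits in vacuoles either way. I could shrink my own effect.

I'll use a T3SS-promoter GFP reporter for wild type and induce only the mutant, which cannot activate it. That leaves T3SS-off bacteria invisible and vacuolar counts low, so my legend must say "T3SS-expressing bacteria." Since this concern rests on one background and construct, I'll first test whether induction changes our wild type's secretion and spread.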